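Dear student,

To learn how DNA gets into a rare type of cell, biologists block a candidate pathway and measure the DNA inside the whole population. Sometimes the total goes up, probably because the drug damages the many other cells and DNA seeps in. Whatever happened in the cells of interest is buried under everything measured with them. I mention this because of your plan.

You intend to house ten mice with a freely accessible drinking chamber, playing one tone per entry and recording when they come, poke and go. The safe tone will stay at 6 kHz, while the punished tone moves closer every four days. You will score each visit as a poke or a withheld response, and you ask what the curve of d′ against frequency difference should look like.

You too will be measuring a whole population, of visits, when only part of it responds to what you vary, and the remainder will blunt that response. Your cells of interest are the visits made for water. The others are brief dashes, probably not drinking attempts at all. Unlike leaky cells, they won't reverse your result, but they look like withholding to either tone. Expect surplus false alarms, a curve that sits too low, and a threshold that undersells your mice.

Record some safe visits before conditioning, and plot their durations. Look for a narrow peak of short, pokeless visits beside the broad drinking peak. Commit to a cutoff covering the narrow one before computing d′, and drop every shorter visit, whichever tone played and whatever the mouse did. This should mainly reduce false alarms. Compare how much each tone loses, since an excess of short punished visits suggests real avoidance. Because the filter discards those as well, please draw both curves and report both thresholds.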